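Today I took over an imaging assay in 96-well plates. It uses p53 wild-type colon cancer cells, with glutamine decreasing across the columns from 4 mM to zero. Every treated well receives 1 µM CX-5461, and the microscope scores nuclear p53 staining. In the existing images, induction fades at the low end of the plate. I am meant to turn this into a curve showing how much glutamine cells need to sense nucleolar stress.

That curve would assume equal stress in every column, and all I know is that every column got equal drug. When glutamine is scarce, 1 µM can leave pre-rRNA at vehicle levels. Nuclei then stay dim even though uL5 and uL18 are still being translated. Using a microscope does not remove that ambiguity.

I need a dose axis and a pre-rRNA readout. After 16 hours of preconditioning, I will run vehicle, 1, 3 and 10 µM down the rows for eight hours. One plate will be stained for p53, and its twin will go to RT-qPCR for the 5′ external transcribed spacer. Each column gets normalised to its own vehicle.

At each glutamine level, I want the lowest dose that lowers pre-rRNA and brightens p53. Around 10 µM may do it, but support for that figure is limited, so my titration decides. Only wells with depleted pre-rRNA and dim nuclei would suggest faulty sensing. I will also check any rescue with γH2AX staining and uL5/uL18 knockdown, since DNA damage could brighten nuclei too.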